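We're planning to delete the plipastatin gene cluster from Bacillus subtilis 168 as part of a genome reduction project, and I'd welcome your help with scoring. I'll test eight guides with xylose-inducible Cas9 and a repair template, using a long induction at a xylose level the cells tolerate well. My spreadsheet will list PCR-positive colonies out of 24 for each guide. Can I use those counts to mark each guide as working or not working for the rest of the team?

Each count will come from a guide acting at one Cas9 level, followed by survival and a small sample of colonies. A zero can therefore reflect the induction or the sampling as well as the guide. In Myxococcus xanthus, certain guides that fail with prolonged low copper give about 1–2% deletions after a short, very high dose. The data are sparse, and whether Bacillus with xylose does likewise remains to be seen.

Accept your confirmed positives, but retest the zeros. Find the xylose concentration that stops your editing strain's growth. Divide one preculture among no xylose, your mild treatment, and one generation at about five times that concentration. The factor is merely an untried place to begin. Plate generously without xylose, count survivors, and screen around 300 colonies from each by PCR. Replicate this, as small differences arise by accident, and soften or shorten the pulse if too little survives.

Mark a guide "works with a pulse" if its deletion fraction rises with adequate survival. Mark it "replace" if ample survivors still include no deletions.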